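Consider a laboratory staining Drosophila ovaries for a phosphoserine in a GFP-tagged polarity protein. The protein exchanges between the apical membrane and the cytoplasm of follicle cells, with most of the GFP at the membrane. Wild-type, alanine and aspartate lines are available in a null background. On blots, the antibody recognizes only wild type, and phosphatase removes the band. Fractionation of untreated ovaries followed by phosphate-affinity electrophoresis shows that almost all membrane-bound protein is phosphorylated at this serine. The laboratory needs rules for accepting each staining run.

Controls should be chosen according to where the phosphorylated molecules reside. A tag reports total protein, so a bright membrane does not always deserve a bright antibody signal. When phosphorylation accompanies departure from the membrane, the modified form may be a fleeting internal pool that appears only when trapped. An aspartate mimic, if the antibody binds it, can then stain where wild type does not, because phosphatases cannot remove its epitope.

In these ovaries, the fractionation settles the matter. The abundant membrane pool is itself phosphorylated, and this was measured in the tissue, which is more informative than a band from bacterially produced protein. Untreated wild type is the right positive control, and no trafficking inhibitor is needed. Since the antibody ignores the aspartate form, as many do, both mutants serve as negatives.

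The conventional procedure applies.

1. Dissect and fix untreated wild-type, alanine and aspartate ovaries in parallel, using conditions that preserve phosphorylation.
2. Include null tissue to measure background. If relatives share the epitope, use tissue that lacks them too, and verify that the mutant lines have no tag-associated staining.
3. Stain all samples with the same antibody dilution, and image comparable egg chambers at identical, unsaturated settings.
4. Outline the apical membrane using GFP. Measure background-subtracted antibody intensity and colocalization with the tag, recording the cytoplasm separately.
5. Repeat on independent days, and set thresholds from the separation between the positive and negative controls.
6. Accept a run when wild-type apical staining follows GFP and the negatives remain near background. Reject it when wild type is blank or the negatives show the same pattern.

An unstained wild-type membrane in this system points to a technical problem, such as phosphate loss during handling, poor penetration, a masked epitope or degraded antibody. The laboratory should correct that problem and repeat the run.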